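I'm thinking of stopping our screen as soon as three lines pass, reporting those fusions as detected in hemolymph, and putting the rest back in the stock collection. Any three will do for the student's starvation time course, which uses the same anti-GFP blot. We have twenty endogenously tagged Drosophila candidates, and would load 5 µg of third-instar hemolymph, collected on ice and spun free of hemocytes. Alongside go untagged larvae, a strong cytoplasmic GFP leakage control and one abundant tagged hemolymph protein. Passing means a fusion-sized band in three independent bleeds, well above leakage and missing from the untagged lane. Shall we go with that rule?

Stopping at the third success will favor abundant, stable fusions that blot well, along with whichever lines you happen to test first. That would matter if you were estimating how many of the twenty circulate, or ranking them. You need only three usable lines, and since the student will use the same blot, selection for easy detection works in your favor. Testing the remainder would add little evidence about the three already chosen.

What could give a candidate a band that the controls lack, other than its presence in hemolymph? Antibody cross-reaction with abundant serum proteins should appear in the untagged lane too. Free GFP from cleavage would fail the size requirement. Protein carried in hemocytes is largely removed by the spin, and cold collection limits proteolysis and melanization.

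Tissue damage during bleeding is the more serious possibility. Your leakage control comes from different larvae, so one rough candidate bleed could mislead you, but that accident would have to recur in three independent collections. Strongly expressed, soluble GFP is also a demanding comparator, since it should escape damaged cells at least as readily as most larger fusions expressed at endogenous levels. Requiring a reproducible signal well above it makes a chance pass unlikely, even with twenty candidates available.

The abundant positive control does not show that you could detect a scarce protein in 5 µg, but this weakens only negative results, and you are making no claim of absence. Likewise, the tag might affect a protein's trafficking, but your wording claims only that the fusion was detected. A band might fade during starvation, which is something the time course is there to discover.

Yes, go with your rule. Stop when three lines pass, hand them to the student and return the rest to the collection.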